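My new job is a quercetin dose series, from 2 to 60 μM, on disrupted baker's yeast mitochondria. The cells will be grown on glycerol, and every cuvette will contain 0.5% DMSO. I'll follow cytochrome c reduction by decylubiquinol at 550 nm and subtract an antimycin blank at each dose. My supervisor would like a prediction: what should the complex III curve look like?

Solvent damage is the usual worry, but DMSO is constant throughout, so it can't by itself create a dose trend. More troubling is that I'm adding something that exchanges electrons to an assay that counts them, and defining activity by what a blocker removes. If a side reaction shares the enzyme's substrates, its speed may change when the enzyme stops. The blank then misrepresents the background in the working reaction.

Quercetin is a redox-active polyphenol, so I suspect the curve may slope downwards even if the enzyme is unharmed. Resveratrol can do this in brain mitochondria, probably through nonspecific electron transfer. That gives me no size or threshold for quercetin in yeast.

My prediction will be that calculated activity may fall simply because the antimycin-insensitive rate climbs beneath a steady total, and that matched blanks won't guarantee otherwise. To find out, I'll plot both initial rates beside their difference, in identical units, with confidence intervals for changes from vehicle across preparations. A lower total with a flat background would support inhibition. A higher background with a flat total would point to interference, and if both move towards each other, both may contribute. Should the background rise, I'll try quercetin without mitochondria against cytochrome c, quinol and the two together, and measure respiration before claiming anything about catalysis.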